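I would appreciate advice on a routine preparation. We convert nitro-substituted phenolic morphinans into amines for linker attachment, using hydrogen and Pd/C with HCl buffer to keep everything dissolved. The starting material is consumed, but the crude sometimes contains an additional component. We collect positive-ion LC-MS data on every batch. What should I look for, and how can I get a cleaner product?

The usual response is to assume over-reduction (+2 Da) and use milder conditions, but that overlooks HCl as a chlorine source. A monochlorinated amine can form even under hydrogen, probably by substitution on the phenol ring. Evidence is limited to one substrate, so check each of yours.

Add 33.96 to the amine's [M+H]⁺ and look for a separately eluting peak at that mass, accompanied by an ion two units higher and one-third as intense. If you find it, remove that material before coupling, and hydrogenate future batches as the free base with acetic acid replacing HCl.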